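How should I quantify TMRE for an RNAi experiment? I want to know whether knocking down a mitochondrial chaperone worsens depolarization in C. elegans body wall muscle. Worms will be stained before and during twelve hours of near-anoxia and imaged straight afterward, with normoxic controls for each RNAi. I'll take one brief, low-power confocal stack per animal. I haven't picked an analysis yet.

Best answer: People will warn you about bleaching, but a single gentle stack per animal leaves little opportunity for it.

Think instead about whether your manipulation changes what there is to stain. Whenever a probe labels two things, and the experiment can alter either, a difference in brightness can't be assigned to just one.

After this much hypoxia, TMRE lights up mitochondrial protein aggregates as well as polarized mitochondria. Why it does so is unknown. Your knockdown might well reduce aggregation by activating the mitochondrial unfolded protein response, in which case having fewer puncta could mimic a greater loss of potential, and you could wrongly call the chaperone protective.

Make two measurements, one of intensity with the puncta removed and one of the puncta themselves. Subtract the background of unstained worms and make an inclusive mitochondrial mask on individual, unsaturated slices. Train your spot settings on blinded hand annotations and apply them unchanged to all groups. Grow the spots by about one resolution width, discard those pixels, and normalize each worm's median to its same-day normoxic control. This correction needs checking on your data, so inspect the overlays and see whether FCCP abolishes the remaining signal. Save maximum projections for counting puncta per field.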